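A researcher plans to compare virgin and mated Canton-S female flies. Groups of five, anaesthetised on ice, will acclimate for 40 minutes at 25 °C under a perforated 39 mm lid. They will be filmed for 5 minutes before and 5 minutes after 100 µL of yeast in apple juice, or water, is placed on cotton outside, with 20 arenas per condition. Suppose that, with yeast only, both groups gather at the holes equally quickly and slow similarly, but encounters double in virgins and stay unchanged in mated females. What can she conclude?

If this comparison were to mislead her, the most obvious route would be that mated females smelled the stimulus poorly, so that a sensory difference looked like a social one. A water control could not reveal that. But the deficit would have to be large enough to abolish the encounter response while leaving the speed of approach and the slowing intact. Both groups reach the holes equally quickly and slow similarly, and only with yeast, so you already have good evidence that both detect the odour and act on it. Subtle differences in perception remain possible, but failure to smell it does not explain the result.

Working back another step, encounters could rise simply because flies crowd into a small area or change speed. To create this contrast, though, crowding or movement would have to differ substantially between the groups, and those are the responses that match. Unequal recovery from the ice is unlikely for much the same reason. Forty minutes at 25 °C is ordinarily ample for recovery from brief chilling, and lingering sluggishness should show up in the approach to the holes. If virgins were merely waking up later, their encounters would also rise with water, which they do not.

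She can conclude that mating status changes how Canton-S females interact in response to this food odour: virgins double their encounters and mated females do not, although both are similarly attracted and slowed. The supporting comparison is the before-to-after change with yeast relative to water, tested directly between the two groups of arenas. I would describe the stimulus as the odour of yeast in apple juice, since that mixture is what she compared with water. The experiment does not identify which consequence of mating is responsible, but the behavioural conclusion stands.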